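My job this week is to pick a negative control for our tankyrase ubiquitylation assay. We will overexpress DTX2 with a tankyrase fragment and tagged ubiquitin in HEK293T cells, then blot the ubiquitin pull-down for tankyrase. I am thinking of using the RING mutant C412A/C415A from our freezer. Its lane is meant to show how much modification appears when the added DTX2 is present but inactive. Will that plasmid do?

The main thing is to run C412A/C415A beside wild type at a similar soluble level, since a control that is barely expressed tells me little. This mutant still binds tankyrase without modifying it, which is just what I want.

I would need more if I were using a failed mutant to declare a domain necessary. DTX2's WWE point mutant induces no modification in these cells, yet the overexpressed protein works with those domains deleted. For that sort of claim, I would first remove only the domain and test the rest.

Here the lane just has to contain inactive DTX2. I am drawing no conclusion about which domains the protein can do without, so a RING deletion would add nothing I need.

I will set up wild type, C412A/C415A and no added ligase, keeping fragment, tagged ubiquitin and total DNA constant. After checking the inputs, I will pull down ubiquitin, blot for tankyrase and compare wild type with both controls. I am using the freezer plasmid.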